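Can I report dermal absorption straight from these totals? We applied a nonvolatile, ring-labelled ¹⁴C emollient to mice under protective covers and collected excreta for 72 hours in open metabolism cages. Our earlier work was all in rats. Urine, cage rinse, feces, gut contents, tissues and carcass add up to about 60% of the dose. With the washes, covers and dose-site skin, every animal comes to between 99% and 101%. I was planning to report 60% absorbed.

Your balance closes at 99–101% in every animal, and that makes the ordinary sum appropriate.

Summing recovered label goes wrong when animals metabolize some of the compound to ¹⁴CO₂ and nobody collects it. That carbon was absorbed, so the estimate comes out low. It can happen in mice even with a nonvolatile, ring-labelled compound that rats barely exhale, and oral mouse data set no ceiling on the loss after skin dosing. For that reason, a new species or route normally calls for expired-air traps.

However, label lost to the room leaves a hole in the balance. Your gap is about 1% of the dose at most, against 60% absorbed. Even if all of it had been exhaled, your conclusion would stand, so there is no reason to repeat this experiment with traps.

For each mouse, add urine, cage rinse, feces, gut contents, tissues and carcass, and divide by the applied activity. Report the mean of about 60% with its spread and the total recovery. List washed dose-site skin separately as potentially absorbable.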